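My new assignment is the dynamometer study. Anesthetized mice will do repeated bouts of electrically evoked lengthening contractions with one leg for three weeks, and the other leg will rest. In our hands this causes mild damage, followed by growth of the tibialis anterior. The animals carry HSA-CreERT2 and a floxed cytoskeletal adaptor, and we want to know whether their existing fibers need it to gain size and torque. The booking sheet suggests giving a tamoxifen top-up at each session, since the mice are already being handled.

There is no surgery here, but damaging contractions will wake satellite cells just the same. I can only count on HSA being restricted to fibers while those cells are quiet. Once their descendants begin differentiating, they express the driver, and each top-up could remove the adaptor from them, likely before they fuse. A cytoskeletal protein could easily matter for fusion. I might lose much of the growth for that reason and write it up as a fiber phenotype.

So the main decision is timing. Everyone, including Cre-negative littermates, gets five daily doses, followed by fourteen drug-free days before the first bout. Any practice session involving lengthening contractions counts as that first bout. The top-ups come off the sheet. Fourteen days is not a proven optimum, and structural proteins can linger, so I'll blot untrained muscle and postpone if necessary.

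This means accepting that new nuclei will bring working copies of the gene. Bulk RNA from the trained leg can't tell me whether Cre succeeded, especially with inflammatory cells present. I'll obtain the starting myonuclear deletion efficiency, e, from rested muscle. With N0 nuclei per fiber on the rested side and N1 on the trained side, the unrecombined proportion should be about 1 − e × N0/N1. In situ hybridization will show how much message has really returned to fibers.

I shouldn't take specificity on faith. The case for progenitor deletion rests on limited overload evidence, and not every lab sees the same thing. Four to six days after the first bout, I'll sort myogenic cells with gates that retain differentiating ones and test for excision. Anything above the no-tamoxifen background means waiting longer before training.

Alongside torque, I'll report fiber cross-sectional area, because damaged muscle can be heavy without being hypertrophied. I also need tissue near day 7 to catch new fibers while embryonic myosin is detectable.

If the knockouts adapt normally but re-express substantially, I'll call the result unresolved. I could then give top-ups to a separate cohort, label it a combined fiber and progenitor deletion, and compare it with Pax7-CreERT2 mice.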